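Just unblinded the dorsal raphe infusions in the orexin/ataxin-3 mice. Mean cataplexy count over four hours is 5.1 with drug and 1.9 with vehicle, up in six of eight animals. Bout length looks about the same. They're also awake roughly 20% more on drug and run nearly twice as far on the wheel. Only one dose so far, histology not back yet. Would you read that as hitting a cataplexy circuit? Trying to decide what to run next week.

Not yet. My best bet is that the drug increases arousal and running, which gives the mice more opportunities and triggers for cataplexy. Counts rose about 2.7-fold, or 2.2-fold per hour awake, so extra wakefulness alone doesn't explain it. Per distance run, though, the rise is only about 1.4-fold. A direct effect remains possible, but six of eight with counts this low is only suggestive.

Next week I'd run the same dose against vehicle with the wheels locked, counterbalanced and at least three days apart. Habituate them to the locked wheels first, and track locomotion on video. If cataplexy per hour awake still rises with similar activity, a circuit effect becomes much more plausible. If the difference disappears, running is the likelier explanation. Your vehicle counts could fall to nearly zero, however, so if both conditions bottom out, repeat with a fixed portion of chocolate as the trigger.

Before then, use the existing recordings to compare the fraction of running bouts that end in cataplexy. An unchanged fraction would favor more triggers over a lower threshold.

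Also check any presurgery counts, and record a night without infusion. Cannulation plus vehicle infusion can strongly suppress cataplexy at pontine sites, and might at yours. If either baseline is well above 5.1, the drug could partly be undoing that suppression.

Hold off on a dose series until you have placements, because the aqueduct sits just above the dorsal raphe and leaked drug could act elsewhere. Have someone judge them blind. If the two nonresponders turn out to be misses, that supports a local action.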